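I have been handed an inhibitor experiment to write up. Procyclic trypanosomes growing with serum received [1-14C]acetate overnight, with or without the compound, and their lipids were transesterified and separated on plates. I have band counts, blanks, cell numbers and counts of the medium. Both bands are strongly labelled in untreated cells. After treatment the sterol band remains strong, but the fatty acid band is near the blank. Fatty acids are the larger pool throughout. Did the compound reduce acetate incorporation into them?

These readings are radioactive counts from whole bands. With 13C enrichment, I would worry that abundant serum-derived fatty acids had diluted real synthesis into the natural background. Unlabelled lipid does not reduce a band's total 14C, however, and the untreated cells show that incorporation is detectable.

I can take the drop at face value. I will subtract blanks, divide by the medium's dpm per nmol of acetate, and normalise to time and cell number. The labelled sterols confirm uptake, so I will report reduced acetate incorporation into fatty acids.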